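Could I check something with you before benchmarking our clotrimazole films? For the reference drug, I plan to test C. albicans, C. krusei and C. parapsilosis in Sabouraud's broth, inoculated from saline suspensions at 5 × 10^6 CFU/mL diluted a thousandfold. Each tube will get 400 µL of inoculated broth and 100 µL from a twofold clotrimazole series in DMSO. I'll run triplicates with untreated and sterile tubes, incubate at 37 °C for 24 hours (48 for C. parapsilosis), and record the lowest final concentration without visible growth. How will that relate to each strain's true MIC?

Let's start with what a clear tube means: the yeast failed to grow, whatever stopped it. We are adding 100 µL of DMSO to 400 µL of broth, so every drug tube contains 20% DMSO, however dilute the clotrimazole.

Is that enough to matter? Candida generally tolerates about 1%, slows at a few percent, and is strongly or completely inhibited at around 10 to 15%. We are beyond that, with only about 4,000 cells per mL to start.

Now imagine leaving the clotrimazole out entirely. The DMSO tubes would still stay clear, the untreated tubes would grow, and the sterile tubes would stay clear. Our controls would look perfect while missing the problem.

So we should expect no visible growth throughout the series for all three species. The apparent MIC will be at or below the lowest concentration tested, understating the true MIC whenever the series extends below it, and cannot benchmark the films. We should instead make the series at 100 times final strength in DMSO and add 5 µL to 495 µL of inoculated broth. That gives 1% DMSO throughout, and a matching solvent-only tube should confirm that each strain grows normally.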